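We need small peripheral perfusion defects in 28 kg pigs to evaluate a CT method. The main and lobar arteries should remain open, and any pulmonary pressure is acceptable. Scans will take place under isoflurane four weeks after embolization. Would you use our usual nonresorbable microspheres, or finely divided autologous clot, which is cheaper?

With anything delivered by the bloodstream, ask where it will stop and whether it will remain. Small particles run out to small branches, and digestible ones may vanish before you measure.

Those tendencies defeat attempts to produce severe, lasting proximal disease. For that purpose, one would flush in 15 cm silk strands, which plug the large arteries without other agents, probably by tangling. But peripheral lodging is a fault only when the target lies upstream, and you want those upstream vessels open. Nor would a modest pressure cost you anything.

Microspheres settle exactly where you need them, and yours will still be there at four weeks, whereas clot may have dissolved. Use the microspheres with your normal dosing and monitoring.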